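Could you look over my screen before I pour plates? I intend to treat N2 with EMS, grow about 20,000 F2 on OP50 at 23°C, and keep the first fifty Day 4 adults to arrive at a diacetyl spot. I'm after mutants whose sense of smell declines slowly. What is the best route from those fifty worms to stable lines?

Most people would add young males and keep FUdR well away, since it stops eggs hatching. You do want males, but Day 4 mating yields more offspring if the hermaphrodites had a brief FUdR treatment earlier.

Start with a pilot. Put half of a synchronized batch on 25 µM FUdR at 48 hours after egg preparation and wash them onto seeded, drug-free plates at 72 hours. Move the untreated half on the same schedule, and keep both well fed. At 144 hours, mate them singly with Day 1 wild-type males and count living offspring. Look those over too, because effects on their health are an open question.

In the screen, leave azide off the assay plates, pool your fifty for mating, and take their F2 through the same cycle for a few rounds. Watch for improving chemotaxis, then found lines from single worms and retest them.

If the untreated pilot gives you enough larvae, use males alone. If it falls short and the treated half is clearly ahead, pulse every round.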